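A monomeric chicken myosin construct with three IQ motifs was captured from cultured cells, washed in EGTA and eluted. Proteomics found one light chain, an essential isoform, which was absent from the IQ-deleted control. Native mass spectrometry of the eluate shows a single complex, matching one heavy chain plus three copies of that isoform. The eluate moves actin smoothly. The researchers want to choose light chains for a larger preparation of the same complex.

The choice follows from working out what a washed sample retains.

First, suppose a chain occupies site i with probability p_i before washing. Once free protein is removed, rebinding is negligible, so occupancy after time t is p_i × exp(−k_i × t), where k_i is the dissociation rate constant.

Second, add these terms over all the sites that chain uses to obtain its recovered copies per heavy chain. A chain whose bound lifetime greatly exceeds the wash is retained almost completely. One washed for five lifetimes falls below one percent of its starting amount. This is how calmodulin can fill most of a working neck in EGTA and yet be missing from an EGTA pulldown.

Third, note what such a loss must leave behind. With N motifs and n retained chains, there are N − n vacancies. When that number is positive or unknown, a parallel calcium pulldown and add-back titrations are warranted, because adding more of the surviving chain might compete with the lost partner and slow the motor.

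Fourth, calculate n for this sample. With only one kind of light chain present,

n = (complex mass − heavy-chain mass)/(light-chain mass).

The native spectrum gives n = 3, and the construct has N = 3, so there are no vacancies. That mass was measured after washing and does not depend on staining or an albumin standard. No site is left from which an unseen partner could have been lost.

Finally, establish identity. Proteomics names the essential isoform, and the deletion control ties its binding to the IQ region. Smooth movement is consistent with an intact lever.

The ordinary reading therefore holds. Coexpress the heavy chain with the essential isoform, purify in EGTA as before, and assay as usual, confirming that the larger batch has the same mass. The assignment applies to this complex from these cells, since other tissues may use other partners.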